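Whose light is an instrument measuring?

Microbiologists estimate the spore compound dipicolinic acid by boiling spores and reading ultraviolet absorbance. Some mutants almost lack it, yet read high because unidentified substances absorb at that wavelength. A severe defect then passes as normal.

Bacteria growing in brown wood extract can lighten it, probably by degrading its components. The lost colour cancels some of the cloudiness used to measure growth, so a growing culture can seem stalled.

Both readings combine the target with a contribution that the blank misses.

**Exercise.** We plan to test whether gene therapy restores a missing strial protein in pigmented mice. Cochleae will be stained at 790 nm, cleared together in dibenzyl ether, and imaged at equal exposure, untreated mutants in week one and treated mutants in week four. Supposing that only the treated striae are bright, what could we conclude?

**Solution.** The comparison assumes equal backgrounds in groups with different histories. Like the spore's unidentified substances, strial tissue can supply signal without the target. Like the extract's colour, its contribution changes with time, though here it grows. A failed therapy could therefore look successful, and rescue remains unproven.

Beyond one to two weeks in dibenzyl ether, the stria acquires fluorescence of unknown origin at 647 and particularly 790 nm, sometimes stronger than true staining. A stable dye offers no protection, and subtracting neighbouring tissue misses so local a glow.

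Repeat with mixed batches, starting dehydration about three days before each session and imaging within a week. Avoid rocking, which can rupture the organ of Corti. Include cochleae without primary antibody on the same schedule, whose striae should remain dim.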